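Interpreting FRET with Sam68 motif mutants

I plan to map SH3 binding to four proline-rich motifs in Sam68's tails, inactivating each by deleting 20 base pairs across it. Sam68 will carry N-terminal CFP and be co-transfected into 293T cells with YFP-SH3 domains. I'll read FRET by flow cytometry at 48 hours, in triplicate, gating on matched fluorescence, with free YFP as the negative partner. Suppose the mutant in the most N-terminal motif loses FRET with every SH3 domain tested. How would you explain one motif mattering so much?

Ribosomes read a coding sequence three bases at a time, so a deletion preserves the downstream protein only if its length is a multiple of three. Twenty base pairs is six codons plus two bases. Each of your deletions will therefore shift the reading frame, producing unrelated sequence from that point until a stop codon is reached, probably prematurely.

CFP sits at the N-terminus and is translated before the deletion, so it will still fold and fluoresce. Gating on matched fluorescence will select cells with similar amounts of CFP, without revealing how much of Sam68 is attached. Free YFP controls for background FRET and will not expose the problem either.

A frameshift at the most N-terminal motif leaves CFP joined to only a short piece of Sam68. It removes the other three motifs, the central RNA-binding and dimerisation region, and the C-terminal nuclear localisation signal. One might ordinarily wonder whether a motif mutation had misfolded the protein. A small in-frame change in these largely disordered tails would be unlikely to do that, but here most of the protein is never made.

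The loss of FRET with every SH3 domain is thus the expected result of removing all four motifs at once, and it tells you nothing about the particular importance of the first. The other mutants will also be truncated, each retaining only the motifs upstream of its deletion.

Redesign all four using in-frame deletions of 18 or 21 base pairs or, preferably, proline-to-alanine substitutions that preserve spacing. Sequence the constructs, and confirm full-length fusions by anti-GFP western blot and nuclear localisation by microscopy before repeating the FRET. If you have already made the original first-motif mutant, it should give a band only slightly larger than CFP alone, far below the wild-type fusion.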